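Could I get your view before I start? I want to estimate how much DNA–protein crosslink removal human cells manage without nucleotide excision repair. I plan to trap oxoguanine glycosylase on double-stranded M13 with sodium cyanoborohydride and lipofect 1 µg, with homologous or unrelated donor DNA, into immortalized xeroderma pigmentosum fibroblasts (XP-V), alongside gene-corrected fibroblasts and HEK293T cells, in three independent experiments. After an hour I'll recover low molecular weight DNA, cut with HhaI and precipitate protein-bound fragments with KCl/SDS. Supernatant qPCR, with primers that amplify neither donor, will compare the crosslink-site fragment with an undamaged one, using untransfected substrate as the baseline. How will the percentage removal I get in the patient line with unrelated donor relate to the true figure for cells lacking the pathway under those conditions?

Let's check what our patient cells actually lack. Xeroderma pigmentosum groups A to G have defects in nucleotide excision repair, but the variant group, XP-V, lacks functional polymerase eta, which performs translesion synthesis. Its excision repair is essentially intact.

Could losing polymerase eta mimic the defect we want? That is unlikely, because excision does not require it, and our M13 substrate should undergo essentially no replication within an hour. Unrelated donor gives us the condition without homologous donor assistance, but leaves excision running.

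How much does that matter? Our assay counts fragments that stop precipitating with protein, so excision and proteolysis can both contribute. The error would be small only if excision contributed little during that hour. We cannot assume that, since it can remove these adducts, particularly after proteolytic trimming, and its contribution is what we are trying to exclude.

We should therefore expect the XP-V percentage to overestimate removal without the pathway and to resemble the gene-corrected value. The excess cannot be determined from these lines, and their similarity would not show that excision repair is dispensable. Before starting, we should substitute XP-A fibroblasts and their XPA-corrected partner, or an XPA knockout and its parent.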